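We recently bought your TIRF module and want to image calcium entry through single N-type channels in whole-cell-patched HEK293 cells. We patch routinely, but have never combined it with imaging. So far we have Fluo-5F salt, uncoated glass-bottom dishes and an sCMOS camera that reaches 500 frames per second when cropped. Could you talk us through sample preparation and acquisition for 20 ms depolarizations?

Use EGTA to confine the signal to open channels, and keep expression low so spots stay separate.

1. Coat dishes with poly-L-lysine and plate sparsely. Record 24 to 48 hours after transfecting CaV2.2, β and α2δ.
2. Start with 0.2 mM Fluo-5F, 5 to 10 mM EGTA and 4 mM MgATP in caesium internal. Bathe in 10 mM calcium.
3. Dialyse for five minutes, then focus on the footprint with 488 nm TIRF.
4. Trigger the camera from your digitizer at 500 frames per second, illuminating only during sweeps.
5. Record 100 ms of baseline, then step from −90 to between 0 and +20 mV, repeating every 10 seconds.
6. Look for recurring spots in ΔF/F, confirming with 1 µM ω-conotoxin GVIA.

If spots are faint, check just after repolarization, when driving force jumps.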